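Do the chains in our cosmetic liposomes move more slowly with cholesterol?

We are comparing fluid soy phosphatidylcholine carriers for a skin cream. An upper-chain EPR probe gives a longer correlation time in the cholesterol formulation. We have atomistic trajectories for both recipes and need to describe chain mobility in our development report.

They might not. In fluid DPPC simulations, cholesterol roughly doubles such a probe's time, yet the host segment mainly gains order. The speed-up predicted by a constant-diffusion cone doesn't appear either.

Extract both quantities from your unlabelled lipids. At the probe's chain position, let u be the unit cross product of the two C–H bonds. Fit ⟨P2(u(0)·u(t))⟩ = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)], then compare order, S, and time, wτ1 + (1 − w)τ2, between recipes. Results vary among labs and soy lipids may differ, so confirm with NMR relaxation.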